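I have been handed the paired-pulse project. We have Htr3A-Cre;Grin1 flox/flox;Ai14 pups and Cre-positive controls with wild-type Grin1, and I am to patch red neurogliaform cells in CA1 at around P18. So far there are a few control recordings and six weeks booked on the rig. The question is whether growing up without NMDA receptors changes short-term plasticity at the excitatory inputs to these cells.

First I need to know what a red cell means. With this driver, I should expect only a quarter to lack synaptic NMDA current, and half to keep NMDA/AMPA ratios above 1. Averaging them all could halve my effect. Nkx2.1-Cre gives almost complete loss with this allele, but that doesn't carry over. Nor will age help, since the third week looks much like P6–11.

So every recording needs a ratio. With GABA receptors blocked, I'll take the AMPA peak at −70 mV, block AMPA receptors, and take the NMDA peak at +50 mV without touching the stimulus. A subset gets AP5. I'll inspect raw NMDA amplitudes too, because larger AMPA currents also lower the ratio.

My cutoff will be the lowest ratio in age-matched controls, probably near 1. I'll plot paired-pulse results against NMDA/AMPA and analyze each side separately. Red cells above the cutoff and unlabeled neurogliaform neighbors become my within-slice controls.

Fifteen affected cells means about thirty recordings, or sixty if I want fifteen nulls. Those fractions rest on limited evidence, so week one is a pilot.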